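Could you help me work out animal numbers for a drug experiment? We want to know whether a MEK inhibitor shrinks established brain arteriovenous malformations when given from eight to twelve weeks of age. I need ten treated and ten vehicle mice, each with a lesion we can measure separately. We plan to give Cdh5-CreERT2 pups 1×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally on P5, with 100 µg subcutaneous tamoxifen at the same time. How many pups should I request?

Change the induction dose before requesting animals. Although 1×10⁹ GC looks small beside doses used for broad gene delivery, it seeds close to 60 malformations per brain and reduces survival. You would be treating a selected group of survivors with crowded lesions.

1. Aim for about two lesions per mouse. At roughly 1.6×10⁷ GC per lesion, that means 3×10⁷ GC, delivered as 10 µL of 3×10⁹ GC/mL.

2. Treat that figure as provisional, since the supporting data are sparse and lots vary. Try 1×10⁷, 3×10⁷ and 1×10⁸ GC on your P5 schedule, then check whole-brain counts, spacing and twelve-week survival.

3. Calculate enrolment as mice needed/(survival fraction × fraction with lesions). A Poisson mean of 1.9 leaves about 85% with at least one. Assuming 80% survival, 20/(0.80 × 0.85) rounds up to 30 Cre-positive pups. Substitute your pilot values and add a margin.

4. Confirm lesions before randomising, so that a brain which never had one is not scored as cured.

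If pups die around weaning or carry dozens of lesions, reduce the dose at least tenfold.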